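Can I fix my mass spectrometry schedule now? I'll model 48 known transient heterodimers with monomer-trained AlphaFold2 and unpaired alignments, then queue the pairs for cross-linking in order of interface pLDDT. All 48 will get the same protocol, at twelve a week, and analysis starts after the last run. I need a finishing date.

Your queue relies on a predictor's self-rating, which can muddle fair answers with wrong ones. That costs you when the rating decides what gets dropped. For models like these, interface energy after constrained relaxation can pick out near-native poses better, probably because misdocked chains barely touch. Findings vary among labs, so anyone culling models should check that on solved complexes.

But you are dropping nothing. A decent model may well land behind a wrong one, yet both pairs get measured before anything is analysed, and no reshuffling changes the number of runs. Keep the interface pLDDT order and book four weeks.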